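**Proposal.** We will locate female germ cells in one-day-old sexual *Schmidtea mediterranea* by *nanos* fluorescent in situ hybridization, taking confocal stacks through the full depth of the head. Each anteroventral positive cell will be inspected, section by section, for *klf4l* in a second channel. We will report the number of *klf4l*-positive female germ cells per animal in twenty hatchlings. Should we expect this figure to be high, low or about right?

**Review.** Missing deep cells is the obvious concern, but your stacks span the whole head.

I paused longer over finding cells by a single germline marker in a very young animal. Markers can be shared with other lineages, and whenever those cells enter the reported figure, they inflate it. Such cells will be in your images. About 60% of anteroventral *nanos*-positive cells at this age lack the germ cell and stem cell marker *piwi-1* and are probably somatic, so a *nanos* total overstates female germ cells roughly 2.5-fold.

However, that total appears nowhere in your result, even as a denominator. The *klf4l*-positive cells express *piwi-1*, so the extra cells will be inspected and passed over. Essentially all *klf4l*-positive cells also express *nanos*, so your search should find them. They represent only about 56% of female germ cells, but that subset is exactly what you propose to report. Expect a figure that is about right, and proceed as written.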